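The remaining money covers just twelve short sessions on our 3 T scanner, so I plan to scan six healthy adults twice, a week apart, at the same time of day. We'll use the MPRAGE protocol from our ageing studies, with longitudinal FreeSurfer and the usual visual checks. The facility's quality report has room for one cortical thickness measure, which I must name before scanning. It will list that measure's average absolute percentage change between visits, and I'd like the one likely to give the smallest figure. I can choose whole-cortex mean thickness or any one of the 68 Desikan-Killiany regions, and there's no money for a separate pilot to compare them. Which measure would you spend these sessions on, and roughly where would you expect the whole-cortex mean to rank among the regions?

The whole-cortex mean averages over a few hundred thousand vertices, whereas a region has hundreds to thousands, or somewhat more for the largest. Local errors in placing the white and pial surfaces therefore cancel much more fully in the mean. Small regions with awkward boundaries, such as the entorhinal cortex and the frontal and temporal poles, should do considerably worse.

Averaging won't remove changes that affect the whole scan, such as motion, hydration or a shift in image contrast. But the regions inherit those changes too, with their own local noise on top. To beat the mean, a region would have to be sufficiently less sensitive to them to make up for that extra noise. A large, cleanly segmented parcel might manage it, but nothing in your plan tells us which one.

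Using percentages also favours thicker cortex, since the same error in millimetres is divided by a larger number. However, 3.5 mm against 2.5 mm buys only about a 30 per cent reduction, and several of the thickest regions are among the hardest to segment. I doubt that would reverse the order. Real thinning is negligible over a week, your fixed scan time limits daily variation, and longitudinal processing helps all the candidates, though it may narrow the mean's lead.

With only six pairs of scans, the observed ranking will be noisy. The regions get 68 chances to come in below the mean, so a few large ones, perhaps superior frontal, could do so by luck. That doesn't help you, because you must name your measure beforehand, and any single region is more likely to lose to the mean than to beat it.

I would name whole-cortex mean thickness and run the sessions as planned. I expect it to rank first or within the best handful of the 69 measures, well ahead of the median region. I'm quite confident it is the best choice in advance, though much less sure that it will finish exactly first in these six people.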